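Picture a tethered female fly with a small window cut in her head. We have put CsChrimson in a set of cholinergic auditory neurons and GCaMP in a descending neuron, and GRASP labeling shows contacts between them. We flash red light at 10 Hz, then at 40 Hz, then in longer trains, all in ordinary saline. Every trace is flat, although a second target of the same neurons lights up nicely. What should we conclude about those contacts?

We can conclude little yet, because inhibition in a living brain can hide the whole response, however well you stimulate. Bathe the brain for 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626, blocking GABA-A, glutamate-gated chloride and GABA-B receptors. Keep the drugs on, stimulate again, and image the dendrites at the contacts. Try 300 µM picrotoxin too. Even unconnected cells will become spontaneously active, so demand stimulus-locked signals that are missing from drug-treated flies raised without retinal. Such signals support a suppressed pathway, though not necessarily a direct one. Report both conditions, and treat continued silence as unresolved.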